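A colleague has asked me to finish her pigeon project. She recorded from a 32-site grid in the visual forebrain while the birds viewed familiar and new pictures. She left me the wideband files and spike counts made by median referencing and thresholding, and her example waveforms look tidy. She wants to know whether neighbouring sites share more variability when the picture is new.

Tidy waveforms can't exclude leftover background tripping several sites together and inflating correlations, so I will whiten before thresholding. From the filtered, referenced voltages X, I will take the covariance EΛEᵀ and form W = E(Λ + εI)^(−1/2)Eᵀ, keeping ε small. I will refit W on X, omitting events beyond 3σ in WX, apply it throughout and detect at about −6σ of the whitened background.

This isn't widely validated, so I will check that coincidences within ±0.5 ms fall toward chance, and compare correlations before and after at matched rates.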